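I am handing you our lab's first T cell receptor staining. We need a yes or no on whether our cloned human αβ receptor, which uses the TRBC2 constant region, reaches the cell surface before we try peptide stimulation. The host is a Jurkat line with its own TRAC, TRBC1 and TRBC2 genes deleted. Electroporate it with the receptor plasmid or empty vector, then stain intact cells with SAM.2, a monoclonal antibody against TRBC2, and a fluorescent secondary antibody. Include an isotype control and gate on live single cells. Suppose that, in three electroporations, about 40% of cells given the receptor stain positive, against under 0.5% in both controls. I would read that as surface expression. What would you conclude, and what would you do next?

Let's see whether anything other than surface receptor could give that 40%. Staining a constant region works as a test when the antibody sees only the outside of the cell, the epitope belongs to the introduced chain, and that chain travels with its partners.

The host's own receptor would be the first suspect in ordinary Jurkat cells, where an introduced beta chain can also pair with the resident alpha. Here TRAC and both TRBC genes are deleted, so neither route is available, and the empty vector cells are negative as expected.

Could we be seeing beta chain trapped inside cells damaged by electroporation? That would be absent from both controls, so they alone would not exclude it. But we are staining intact cells and gating on live ones, which keep antibodies out. Nonspecific binding by the primary or secondary also fails as an explanation, because the empty vector and isotype samples are below 0.5%.

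Could beta reach the surface alone? From what is known of receptor assembly, unpaired chains are retained and degraded, and efficient export needs alpha, beta and CD3, which Jurkat supplies. Immature thymocytes can use a surrogate alpha chain, but Jurkat cells lacking alpha characteristically lose surface receptor. A separate CD3 stain would therefore be very unlikely to change our decision.

As for the antibody, a hidden epitope or the wrong constant region would produce a false negative, and we have a clear positive with the matching region. Any cross-reaction with TRBC1 is irrelevant because none is present. The unstained 60% is unremarkable for transient electroporation, and three repeats make a handling accident implausible.

None of the alternatives holds up, so I would confidently call this a yes: the receptor reaches the surface. Whether it recognizes its peptide is the next experiment's question, and I would go straight to the stimulation as planned.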